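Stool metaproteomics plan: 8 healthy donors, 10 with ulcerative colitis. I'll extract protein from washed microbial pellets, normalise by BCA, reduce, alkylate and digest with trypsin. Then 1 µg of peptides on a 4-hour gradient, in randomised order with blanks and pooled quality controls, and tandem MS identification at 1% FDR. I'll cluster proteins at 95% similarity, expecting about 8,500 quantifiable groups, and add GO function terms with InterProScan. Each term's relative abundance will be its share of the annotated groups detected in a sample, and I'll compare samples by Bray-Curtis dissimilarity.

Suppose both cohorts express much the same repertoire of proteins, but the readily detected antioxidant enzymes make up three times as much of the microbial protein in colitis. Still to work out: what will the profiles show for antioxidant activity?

The thing to follow is how a threefold rise in protein would enter your score. You count the detected groups carrying the antioxidant term and divide by all annotated groups detected. An enzyme readily seen in healthy donors counts once, and with three times the signal in colitis it still counts once. For illustration, 40 antioxidant groups among 4,000 gives 1% in both cohorts, even if their share of protein mass rises from 1% to 3%.

Some abundance information could leak through when scarce antioxidant enzymes cross the detection threshold. To reproduce the real change, though, that example would need about 80 additional groups. With a shared repertoire whose antioxidant enzymes are already readily detected, you should expect only a few.

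The denominator could also differ between cohorts. Colitis pellets may retain more host protein despite washing, so equal BCA values and 1 µg injections need not give equal microbial depth. Losing faint groups while retaining the prominent antioxidants would raise their share, and this error would not cancel. However, a 20% loss would give only a 1.25-fold rise, and you would have to lose two thirds of the groups to get threefold. Any such shift would reflect detection depth, and your pooled controls could look perfect throughout.

Your profiles will therefore show about the same antioxidant share in both cohorts, perhaps slightly higher in colitis, and the term will contribute little to Bray-Curtis dissimilarity. The real threefold increase will be largely missed. You can recover it from the same runs by quantifying groups from their peptide precursor intensities, summing the microbial groups assigned to each term and dividing by total microbial intensity. Calculate Bray-Curtis on those weighted profiles, and keep the counts as a description of the repertoire.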